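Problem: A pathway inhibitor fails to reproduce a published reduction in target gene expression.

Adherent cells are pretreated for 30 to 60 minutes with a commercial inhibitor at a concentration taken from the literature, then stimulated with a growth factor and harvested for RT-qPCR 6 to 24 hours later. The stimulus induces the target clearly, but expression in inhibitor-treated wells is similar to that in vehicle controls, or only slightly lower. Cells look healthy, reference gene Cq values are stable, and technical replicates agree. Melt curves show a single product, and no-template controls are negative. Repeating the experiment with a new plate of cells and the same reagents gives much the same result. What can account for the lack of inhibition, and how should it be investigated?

Most likely the inhibitor isn't blocking its target. Test this by blotting a downstream phosphoprotein 10 to 60 minutes after stimulation and at harvest, comparing old and fresh inhibitor at 0.1, 1 and 10 times the published concentration.

1. If only fresh inhibitor works, the stock was degraded or misprepared. Store single-use aliquots.
2. If only higher doses work, cell differences or serum binding are likely. Increase the dose or reduce serum, checking viability.
3. If inhibition fades, redose or harvest earlier. Keep inhibitor present when adding growth factor.
4. If signaling looks blocked but induction persists, either another pathway drives the gene or residual signaling still saturates it, since readouts can saturate at very different doses. Titrate the growth factor against the gene itself, then retest the inhibitor doses with submaximal stimulation. Persistent induction then favors another pathway. Confirm with an unrelated inhibitor or knockdown.

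If nothing blocks signaling, test another supplier's compound in the published cell line.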